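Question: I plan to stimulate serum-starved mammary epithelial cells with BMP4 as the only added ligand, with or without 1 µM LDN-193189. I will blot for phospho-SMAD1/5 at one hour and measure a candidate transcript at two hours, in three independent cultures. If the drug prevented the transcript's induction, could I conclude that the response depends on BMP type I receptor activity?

Best answer: Whenever an inhibitor stands in for the absence of a signal, ask whether some of the signal gets through. A surviving fraction can sustain a response and make the pathway seem less important than it is.

This drug has that problem when the stimulus is TGF-β. Some SMAD1/5 phosphorylation persists, possibly because the activated TGF-β receptor TGFBR1 can use SMAD1/5 held by inhibited ACVR1.

Your stimulus, however, is BMP4, which signals through the receptors that the drug inhibits and doesn't rely on TGFBR1. At 1 µM, LDN-193189 blocks that response on its own.

So yes, the result would support your conclusion, as far as any inhibitor experiment can. Run unstimulated, BMP4 plus vehicle, and BMP4 plus drug as planned. Expect phospho-SMAD1/5 induction to disappear in the treated wells, and read the transcript in the ordinary way.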